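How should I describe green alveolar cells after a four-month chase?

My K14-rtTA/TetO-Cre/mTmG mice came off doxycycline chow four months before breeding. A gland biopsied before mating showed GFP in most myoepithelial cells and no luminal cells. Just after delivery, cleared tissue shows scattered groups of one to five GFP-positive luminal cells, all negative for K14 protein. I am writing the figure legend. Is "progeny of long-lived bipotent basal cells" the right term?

I would write, "Small luminal clones probably reflect doxycycline-independent recombination during pregnancy and do not establish basal origin."

Your wording assumes that labeling ended when the chow was removed. However, K14-rtTA/TetO-Cre can become active in luminal cells of pregnant mice on its own. Both your biopsy and your four-month wait came before that window. Transient Cre is enough to turn a cell green for good, so the negative K14 stain offers no reassurance.

To go further, breed females of the full genotype that have never eaten doxycycline, and harvest them just after delivery at matching parity. Score clone number per epithelial volume, clone size, and the labeled share of luminal cells. Treating each mouse as a replicate, calculate induced mean minus never-induced mean. Background could account for everything you see, though this leak is sparsely documented and has no established rate.

Any surplus would still need checking against rare luminal labeling during the pulse. Adjacent green myoepithelial cells would add little, because most of that layer is green anyway.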